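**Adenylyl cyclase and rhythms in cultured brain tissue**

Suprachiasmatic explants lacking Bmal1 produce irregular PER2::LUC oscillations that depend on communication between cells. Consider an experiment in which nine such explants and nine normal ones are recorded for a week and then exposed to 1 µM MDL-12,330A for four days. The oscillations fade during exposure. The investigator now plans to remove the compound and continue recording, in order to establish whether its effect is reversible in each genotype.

A quick experiment would wrongly label the effect reversible in normal tissue and lasting in the mutant. Normal explants resume cycling as soon as the compound is removed, whereas most Bmal1-null explants do so only after the medium has been replaced twice. The schedule must therefore contain two washouts, each followed by recording.

For each washout, place the insert in a new dish with 1.2 mL of warm, inhibitor-free medium and 0.1 mM luciferin, then seal it and record at 36 °C. Allow three to seven days after the first, enough for several of the explant's longest baseline cycles, and at least a week after the second. Treat normal and vehicle cultures alike, and pass additional mutants into fresh inhibitor as a handling control.

Recovery means recurring peaks in the detrended trace, spaced much as they were before treatment, however irregular that was. Judge reversibility only after the final recording. Because support for this schedule is limited and the ideal spacing is unknown, report the proportion recovering at each stage separately.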